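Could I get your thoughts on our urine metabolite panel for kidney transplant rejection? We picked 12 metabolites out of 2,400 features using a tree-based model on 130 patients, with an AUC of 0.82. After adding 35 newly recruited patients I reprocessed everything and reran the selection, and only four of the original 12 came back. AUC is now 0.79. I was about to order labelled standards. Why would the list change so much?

The likeliest reason is that picking 12 from 2,400 features in 130 patients is inherently unstable. Many features carry similar information, and trees choose among them almost arbitrarily. The change from 0.82 to 0.79 is well within sampling noise, but I'd hold the order while you check three things.

1. Separate reprocessing from recruitment. Rerun selection on the original 130 using the reprocessed data and the same seed. If the list changes, inspect peak alignment, missing values and dilution normalisation. Group adducts and isotopes too, since some replacements may be the same metabolite.
2. Measure stability. Repeat selection on a few hundred patient subsamples, counting correlated features as clusters, and favour those chosen in at least 60 to 70% of runs. With random forests, average Gini importance over about 20 forests per subsample and cut at the knee of the ranked scores. Ranking by SHAP can leave fewer recurring features at similar AUC. That may not hold for your data, so compare both on identical subsamples. Elastic net is a useful cross-check.
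3. Check whether the new 35 differ in batch, rejection type or time since transplant. A PCA including pooled QCs will help expose batch effects.

Both AUCs are optimistic unless selection happened inside each cross-validation fold. Your frozen original model applied to the new 35 gives an independent, though imprecise, test. Check that it adds something to eGFR and proteinuria.

Then confirm the stable candidates with cheaper unlabelled standards, starting with the four survivors and excluding drug metabolites, before buying labelled versions. If few are stable, take 20 to 30 candidates into a targeted assay and narrow down there.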